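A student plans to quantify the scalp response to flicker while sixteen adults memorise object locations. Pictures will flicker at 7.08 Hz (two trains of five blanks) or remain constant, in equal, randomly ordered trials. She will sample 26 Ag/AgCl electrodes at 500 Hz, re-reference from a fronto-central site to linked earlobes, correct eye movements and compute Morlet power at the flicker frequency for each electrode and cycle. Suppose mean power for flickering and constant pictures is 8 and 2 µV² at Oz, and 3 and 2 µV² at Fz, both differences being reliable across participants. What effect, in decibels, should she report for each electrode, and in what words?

Since these values are powers, the conversion is ten times the base-ten logarithm of the flicker-to-constant ratio. The ratio is 4 at Oz and 1.5 at Fz, giving 6.0 and 1.8 dB. The constant pictures are a suitable denominator because they share the task, reference and processing.

The main question for the wording is whether Fz reflects a separate response. The added power is 6 µV² at Oz and 1 µV² at Fz, so the added signal at Fz has roughly 40% of the occipital amplitude. A visual source conducted through the head, together with some activity at the earlobes, could plausibly supply that much. This would matter if she claimed a frontal generator or a widespread network. Her aim, however, is to quantify the scalp response, and the voltage at Fz relative to the earlobes is a valid measurement wherever it originates.

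Similarly, five blanks will evoke five responses spaced at the flicker period, producing 7.08 Hz power whether or not an ongoing rhythm is entrained. That leaves the numbers intact and simply means she should call the effect a power increase.

She should report +6.0 dB at Oz and +1.8 dB at Fz, in words such as these: "Relative to constant pictures, flickering pictures increased scalp power at 7.08 Hz by 6.0 dB at Oz (fourfold, from 2 to 8 µV²) and by 1.8 dB at Fz (50%, from 2 to 3 µV²), referenced to linked earlobes. Both increases were reliable across participants." She should add that these are ratios of group mean power, since averaging each participant's decibel value would generally give somewhat different figures.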